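Some macrophages in the mouse colon lack CD64, the very protein used to screen macrophages out of dendritic cell samples. Since they also display dendritic markers, they are collected as dendritic cells, raising the count and muddling tests of function. Staining for CD14 and CD26 together resolves the mixture.

Antibody to Ly6G is meant to clear mice of neutrophils. In allergically inflamed lungs, however, many eosinophils bear the same protein and can disappear as well, probably through direct depletion. Neutrophils may then get credit for the work of both.

The common thread is that a label which is adequate in one setting has additional owners in another.

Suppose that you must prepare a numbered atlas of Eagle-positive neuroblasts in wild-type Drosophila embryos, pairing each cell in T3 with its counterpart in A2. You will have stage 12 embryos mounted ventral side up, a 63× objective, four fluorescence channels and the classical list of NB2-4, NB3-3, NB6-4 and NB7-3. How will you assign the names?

You are applying one marker and one list across different regions, so look for an additional owner.

| Part | Colon | Lung | Embryo |
|---|---|---|---|
| Selecting rule | Standard gate | Ly6G | Eagle and position |
| Intended cell | Dendritic cell | Neutrophil | NB3-3 |
| Also selected | Macrophage | Eosinophil | Extra thoracic neuroblast |

The last entry has to be learned from observation. At stage 12, thoracic hemisegments contain five Eagle-positive neuroblasts and abdominal ones four. Following the list would omit one cell in T3, and following position would pair abdominal NB3-3 with the extra cell, provisionally NB3-4.

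Stain for Eagle, Msh, Engrailed and Deadpan. Set aside Engrailed-positive NB6-4 and NB7-3, noting that abdominal NB6-4 is a glioblast. Name the anterolateral Msh-positive cell NB2-4. In T3, record the Msh-positive cell in row three, column three as NB3-4, with no partner in A2. Pair its Msh-negative lateral neighbour with abdominal NB3-3.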